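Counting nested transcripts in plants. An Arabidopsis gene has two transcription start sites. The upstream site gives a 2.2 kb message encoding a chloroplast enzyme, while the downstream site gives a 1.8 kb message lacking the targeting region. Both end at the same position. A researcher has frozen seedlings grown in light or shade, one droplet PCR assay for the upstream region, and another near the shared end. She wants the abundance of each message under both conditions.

The messages can be distinguished by linkage, meaning that two regions of one molecule appear in the same droplet. The decisive choice is how the cDNA is primed. Random hexamers or pooled reverse primers divide a long message among several cDNAs, exaggerating the short form. One gene-specific primer and a processive enzyme can keep nearly 3 kb connected.

1. Extract RNA in the cold without vortexing. Aim for an integrity number above 9, and inspect the trace, since chloroplast ribosomal RNAs can distort that score.
2. Design one reverse transcription primer immediately downstream of the shared amplicon. Use it with SuperScript IV to copy about 500 ng of DNase-treated RNA in a tube.
3. Dilute the cDNA serially until fewer than 20% of droplets contain any target, limiting accidental pairings.
4. Prepare 20 µL reactions containing 5 µL diluted cDNA, 5 µL 4× ddPCR Multiplex Supermix and 4 mM DTT, with each primer at 900 nM and each probe at 250 nM. Probes sharing a dye need 250 and 500 nM. Form droplets, seal the plate and cycle.
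5. Estimate long copies per droplet as −ln(1 − f), where f is the double-positive fraction of all droplets. Obtain short copies by subtracting this from the Poisson-corrected total for the shared assay. Divide by droplet volume and multiply by the dilution factor. A long-form share that shrinks with dilution suggests crowding.

Validation is essential because the recipe's support comes from mammalian material. Moreover, both one-step and two-step workflows may report intact RNA as fragments, with unexplained differences among laboratories. Begin with full-length DNA, for which partial patterns below about 6% are achievable. Follow with full-length synthetic RNA, comparing its corrected intact fraction with electrophoresis to expose premature enzyme stops. Then selectively deplete the long message. Stable short counts after about 80% knockdown suggest little artificial truncation.

The final counts cover only successfully copied molecules retaining the priming site. They establish nothing about sequence beyond that site or upstream of the first assay.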